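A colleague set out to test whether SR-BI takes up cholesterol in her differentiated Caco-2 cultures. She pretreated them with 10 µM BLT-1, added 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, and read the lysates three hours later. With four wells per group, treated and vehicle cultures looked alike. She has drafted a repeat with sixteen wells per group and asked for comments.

The repeat should change the probe before it adds wells. Under these conditions NBD is expected to stay near 100% of vehicle, even when the same inhibitor would cut 21-methylpyrenyl-cholesterol uptake by upwards of 60%. Her result is not evidence against SR-BI, and sixteen wells will probably reproduce it. I recommend this sequence.

1. She should obtain a carrier-dependent tracer, either the pyrene analogue or radiolabelled cholesterol. This is the decisive change.

2. She should compare lipid mixtures containing 2 and 5 mM taurocholate, using 5 µM probe for three hours. Pyrene uptake should climb by an order of magnitude or so. Little change suggests entry independent of micelles.

3. Any extension to lipoproteins needs serum, recombinant albumin and carrier-free conditions. Albumin behaving like serum points to nonspecific entry. Carrier-free pyrene also enters nonspecifically and can outshine the serum condition, so the strongest signal is a poor guide.

4. Cells should be rinsed in buffer with 2 mM taurocholate and dissolved in 0.5% SDS. Standards belong in lysate, with excitation/emission at 330/400 nm for pyrene and 470/530 nm for NBD.

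5. A small BLT-1 pilot should include both probes. Loss of pyrene signal with steady NBD favours specific inhibition. Loss of both calls for a repeat without SR-BI before blaming off-target effects. No loss calls for checks on the compound and on receptor expression. With lipoproteins, she should see reduced delivery from HDL and preserved delivery from LDL.

6. The responsive tracer's effect and variance should then go into her power calculation.

I would not yet label the NBD arm "passive". Ezetimibe at 50–100 µM can reduce its uptake in Caco-2 cells, and SR-BI deletion can do so in mouse macrophages, though possibly indirectly. She should examine carriers, ezetimibe and SR-BI or NPC1L1 knockdown first. These expectations rest on limited evidence, and other groups' findings are mixed, so her own pilot must decide.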